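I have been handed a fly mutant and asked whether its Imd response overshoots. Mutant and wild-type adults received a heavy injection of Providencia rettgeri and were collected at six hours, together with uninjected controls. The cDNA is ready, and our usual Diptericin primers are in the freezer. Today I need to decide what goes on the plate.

Diptericin could look completely normal here even with a negative regulator gone. I'll make Attacin D my main readout, as 2^(−ΔΔCt) against infected wild type, because it can still rise and depends only on Imd in this infection. That dependence matters, since added Toll input can mask a repressor of Relish-only transcription. Another stimulus could change the inputs, so I would then retest in Relish and spätzle mutants. Labs don't all agree on these readouts, so I'll check that mine detects a pirk mutant before trusting a negative.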